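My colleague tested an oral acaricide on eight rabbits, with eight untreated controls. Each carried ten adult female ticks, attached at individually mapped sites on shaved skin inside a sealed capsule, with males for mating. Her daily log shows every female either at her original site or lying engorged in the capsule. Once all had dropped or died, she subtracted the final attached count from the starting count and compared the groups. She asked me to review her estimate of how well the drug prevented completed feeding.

Subtracting attached counts is a common way to estimate feeding, and with larvae it tends to flatter a systemic drug. Many larvae feed unseen, dead ones stay fixed in the skin, and newly visible ones cancel out departures. The difference can be zero even though some fed fully. In that setting, efficacy has to come from replete larvae recovered from each host and followed through molting.

Her log rules this problem out. Every female was located every day, none attached late, and every departure was an engorged tick. A female that died in place appears in both counts and correctly contributes nothing. Her difference therefore equals the number that completed a meal.

I told her to keep the calculation. Efficacy is 100 × (C − T) / C, where C and T are the mean differences per control and treated rabbit. She should list the result for each rabbit and base her uncertainty on eight animals per group. Her estimate stands as a measure of feeding prevented under capsule conditions.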